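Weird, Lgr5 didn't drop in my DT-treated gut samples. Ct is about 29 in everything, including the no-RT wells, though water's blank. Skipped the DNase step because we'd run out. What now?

You're almost certainly amplifying genomic DNA, given the matching no-RT signal and clean water, so this run can't tell you whether DT worked.

- Treat the remaining RNA with DNase (borrow some if necessary), inactivate or remove it, and remake the cDNA. No-RT wells should be blank or at least five cycles later.
- If you can't get DNase, use primers spanning an exon junction or flanking a large intron.
- Check a reference gene with and without RT, since control gut should give Lgr5 signal above background. If those Cts also match, check RNA integrity and repeat with fresh RT reagents.

Add Olfm4 if this is small intestine. If clean samples still show no drop, check genotypes, DT and timing. Harvest about 24 hours after the last dose, because Lgr5 cells return within days. If you sampled stomach corpus, surviving cells may upregulate Lgr5 and mask ablation even then. Evidence for this is mixed, so check for chief cell loss by staining for gastric intrinsic factor.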